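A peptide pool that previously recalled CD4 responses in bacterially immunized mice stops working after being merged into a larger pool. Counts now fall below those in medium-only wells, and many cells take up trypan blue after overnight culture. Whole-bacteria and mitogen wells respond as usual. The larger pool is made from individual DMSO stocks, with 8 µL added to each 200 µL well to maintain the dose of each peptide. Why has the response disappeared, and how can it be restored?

DMSO toxicity is almost certainly the cause. Adding 8 µL to a 200 µL well gives about 4% DMSO, whereas overnight T cell assays should stay at or below 0.5%, ideally nearer 0.1 to 0.2%. That explains the trypan blue uptake and the counts below background, while the bacteria and mitogen wells respond because they never received the solvent.

To restore the response, deliver the pool in no more than 1 µL of DMSO per well. The simplest route is to split it into eight or more subpools, which preserves the dose of each peptide. If cells are limiting, remake it from stronger stocks. For example, equal volumes of 100 peptides at 20 mg/mL give 200 µg/mL each, so 1 µL per well delivers 1 µg/mL each at 0.5% DMSO. You may also be able to just add less, since 1 to 2 µg/mL per peptide is usually enough for recall. Otherwise, lyophilize the pool on equipment that can handle DMSO and redissolve it in a smaller volume. Diluting it in medium first will not help if the same amount of DMSO reaches the well.

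You can confirm the cause and the fix on one plate of fresh cells. Run the original pool as before, the original pool with DMSO brought to 4%, and the reformulated large pool, alongside DMSO alone at 0.1, 0.5, 1 and 4%. Read both viability and response. Solvent alone should reproduce the death, and adding it to the original pool should abolish recall.

If the large pool still fails at low DMSO, add each new subpool to the original one to find a toxic or inhibitory component, and check the wells for precipitate. A weak response with healthy cells would suggest competition for MHC II binding, which smaller pools should relieve. In future runs, match the DMSO concentration across all wells, including the positive controls, so that solvent effects show up immediately.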